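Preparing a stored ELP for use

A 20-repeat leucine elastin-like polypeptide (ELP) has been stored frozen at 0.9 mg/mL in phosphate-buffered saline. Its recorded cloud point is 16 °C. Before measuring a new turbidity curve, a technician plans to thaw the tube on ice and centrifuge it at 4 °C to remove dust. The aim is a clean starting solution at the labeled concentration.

Bath sonicate the thawed stock on ice before centrifuging, starting with 30 minutes, and minimize its time above the transition temperature. Chains this short and hydrophobic can stay aggregated well below their cloud point, particularly above roughly 0.4 mg/mL. Chilling alone may therefore leave product to sediment with the dust.

Because laboratories report mixed outcomes, test an unspun aliquot by dynamic light scattering at 5 °C. Sizes below about 10 nm indicate dissolved chains. If large particles persist, add cold buffer, sonicate again, and remeasure the concentration after spinning.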